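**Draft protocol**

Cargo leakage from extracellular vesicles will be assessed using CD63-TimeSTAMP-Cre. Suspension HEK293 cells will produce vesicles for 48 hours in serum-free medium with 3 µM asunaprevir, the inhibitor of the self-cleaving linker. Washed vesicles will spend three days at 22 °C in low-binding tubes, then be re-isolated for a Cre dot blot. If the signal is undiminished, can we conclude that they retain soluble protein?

**Comments**

The test material is supposed to form by itself once a blocker is withdrawn. Whenever such a conversion goes unverified, the properties measured may belong to the starting material. Here that is membrane-anchored Cre, which would stay even in leaky vesicles, so retention would be overestimated.

Vesicles produced under asunaprevir do remain almost entirely uncleaved through washing and days of incubation. The reason is unknown. Revise as follows.

1. Produce without asunaprevir. Cleavage is apparently slow enough to permit loading.
2. Start the storage clock at purification, since waiting frees no more Cre.
3. Replace the dot blot with a western of equal particle numbers, and follow free Cre near 38 kDa.
4. If that band is too weak, remake the vesicles with a DnaB mini-intein linker (C1A, S155D).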